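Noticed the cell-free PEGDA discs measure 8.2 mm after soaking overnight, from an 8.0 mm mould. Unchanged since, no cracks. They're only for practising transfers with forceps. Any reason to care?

No, that's normal. PEGDA takes up a little water after curing, and a 2.5% increase in diameter that then holds steady just means the discs have reached equilibrium.

Carry on practising, and keep them in water or PBS between sessions so they don't dry out and crack.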